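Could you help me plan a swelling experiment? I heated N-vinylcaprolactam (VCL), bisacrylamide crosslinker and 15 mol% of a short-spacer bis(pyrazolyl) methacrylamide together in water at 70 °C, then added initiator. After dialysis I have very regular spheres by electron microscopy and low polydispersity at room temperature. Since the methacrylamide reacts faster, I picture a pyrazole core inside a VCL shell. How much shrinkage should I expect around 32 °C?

Regular spheres form when growing chains precipitate and collect evenly, which can happen with no VCL in them. With your monomer and feed, expect nearly pure comonomer particles and little or no shrinkage. Pyrazoles near the backbone may make the chains too hydrophobic for VCL to join, though that explanation is unproven.

Find the composition first. Take a proton NMR spectrum of m grams of dried, dialyzed product in deuterated chloroform with a known amount of benzyl benzoate. Integrate an unobstructed pyrazole peak above 6 ppm. Comonomer moles, n, equal the standard's moles times the ratio of pyrazole to standard integrals, each taken per proton. Ignoring crosslinker, VCL moles are v = (m − nM)/139.2, where M is the comonomer's molar mass. Its fraction is n/(n + v).

Then compare diameters at 20 and 50 °C. Unchanged size together with missing poly(VCL) peaks means VCL was excluded. In that case, switch to a long-spacer methacrylate. If you must keep your monomer, use less or add it about three minutes after initiation, and remeasure, because some enrichment will remain.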